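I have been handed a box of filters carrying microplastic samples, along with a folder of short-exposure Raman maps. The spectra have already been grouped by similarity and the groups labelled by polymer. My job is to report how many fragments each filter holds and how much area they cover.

If I simply total the labelled pixels, I will probably report too little plastic. Signal fades towards a fragment's boundary, and noisy spectra never join the polymer group. I cannot expect those errors to balance. Perhaps only a third of the area survives, and half the number, although splitting makes counts erratic.

So I need shapes from light microscopy, with Raman telling me only what each thing is. I will flatten each filter, take darkfield images, blur them slightly and threshold against the local mean. Before trusting the outlines, I will compare them with several fields marked by hand, tallying missed and spurious objects separately. Crowded samples will need depositing more thinly.

Each object then gets one library-matched spectrum of about 20 s, near its centre. I will report the number and optical area of those confirmed as plastic.

Experience elsewhere is mixed, so I should not just multiply up the old results. I will overlay maps and photographs, merge split pieces, revisit unassigned particles with longer exposures, and calculate mapped area over confirmed optical area.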